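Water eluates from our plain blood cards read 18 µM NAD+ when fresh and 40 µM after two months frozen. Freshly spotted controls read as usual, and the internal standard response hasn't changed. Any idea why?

Most likely, NAD+ formed in the eluates during storage. Water elutes blood proteins without inactivating them, and NAD+ can double or more even at −20 °C. The mechanism is uncertain, but surviving enzymes probably make it from related metabolites such as NADP. Fresh controls and the internal standard would both miss this. NADH oxidation could contribute a little, but blood normally contains too little to explain an extra 22 µM.

To confirm it, split fresh eluates from several donors, including some with low NAD+. Analyse one portion immediately, freeze one as it is, and freeze one with two volumes of acetonitrile. Compare them after two months, allowing for dilution. A rise only in water implicates the storage solvent.

Meanwhile, elute in water containing internal standard and either analyse immediately or add two volumes of acetonitrile before freezing. Guanidinium-coated cards such as DMPK-B also prevent the rise by denaturing the enzymes. Validate card and extract storage separately, with limits in both directions, such as 85 to 115%.

I would also check the following:

- Frozen eluates can concentrate through poor seals or form layers on thawing. Check their volumes, thaw fully and vortex before sampling. Evaporation is unlikely if the internal standard went in before freezing.
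- If the gap survives denaturation, or you froze the cards rather than the eluates, compare the two runs' calibration stocks, punch sizes and dilution factors, and check the qualifier ion ratio for interference.
- The 18 µM may itself be low, since plain cards lose NAD+ within days at room temperature and extraction can be incomplete. Compare it with paired, immediately extracted blood. To test recovery, elute triplicate punches in water and in cold 80% methanol containing internal standard, using about 100 to 200 µL per 3 mm punch. If methanol recovery is poor, try cold 0.5 M perchloric acid followed by neutralisation.

Do not report the 40 µM or use stored water eluates to exclude deficiency. Adding solvent now cannot undo the rise, and it varies too much for a correction factor. Use the fresh results where you have them, and otherwise collect again or re-extract spare spots whose storage you have validated.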